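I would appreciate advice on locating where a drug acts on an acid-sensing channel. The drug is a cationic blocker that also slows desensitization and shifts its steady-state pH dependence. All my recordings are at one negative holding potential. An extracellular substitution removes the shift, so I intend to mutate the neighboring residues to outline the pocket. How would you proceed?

First measure block, decay and the midpoint shift separately at negative and positive voltages, each against drug-free controls in matched solutions. An effect that fades with block suggests a pore contribution, while one that persists suggests a site outside the membrane field. One effect cannot stand in for another: on ASIC3, depolarization nearly eliminates amiloride's midpoint shift but spares its slowing of decay. Then compare your mutant with wild type without drug. If its midpoint has already moved, it may have disrupted gating, and scanning its neighbors could outline the wrong pocket.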